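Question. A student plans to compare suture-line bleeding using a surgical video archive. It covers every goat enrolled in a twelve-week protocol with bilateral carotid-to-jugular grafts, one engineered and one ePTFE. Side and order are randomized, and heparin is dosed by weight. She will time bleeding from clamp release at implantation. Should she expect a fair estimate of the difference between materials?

Model answer. A design that puts both of an organ's main drains at risk can selectively remove animals, biasing whatever is measured afterward. In goats, either material can narrow the jugular, and narrowing on both sides can cause brain edema in about four weeks. Labs' findings disagree, so anyone planning new implants should check with weekly vein imaging, and prefer a single graft.

Some of the archived goats may well have been lost that way. For this to distort her estimate, though, stenosis would have to change the bleeding times or determine which were recorded. Her measurement is complete within minutes of implantation, and every animal contributes regardless of its later fate. She should expect a fair estimate, and can use an ordinary paired analysis of all the videos, with no correction for attrition.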